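Dear colleague,

A membrane biochemist would naturally assume that vesicles which suit HOPS, a yeast complex that fastens membranes together, will suit its cousin CORVET. They contain the lipid that CORVET needs, after all. But it wants five to ten times as much, and otherwise looks inert. Having the right ingredient doesn't mean having enough for a new user.

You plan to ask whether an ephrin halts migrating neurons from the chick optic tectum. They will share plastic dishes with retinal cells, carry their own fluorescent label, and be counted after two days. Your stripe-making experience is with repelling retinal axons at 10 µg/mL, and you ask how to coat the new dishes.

Think of the retinal cells as HOPS and the tectal neurons as a possible CORVET. With your familiar coating, you might see clean repulsion beside an even scatter, and abandon a correct idea. I only suspect this for your cells, but in mouse cultures EphB1-Fc repels interneurons at 10 µg/mL and leaves striatal neurons scattered, although they gather at 50.

Stopping can take more protein than repelling, so titrate to at least 50 µg/mL before calling the tectal cells unresponsive. Keep 10 in the series, and pair every dose with Fc alone, matched in molarity and clustering antibody. Score the populations separately, looking for tectal accumulation on the ephrin that is missing from its control.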